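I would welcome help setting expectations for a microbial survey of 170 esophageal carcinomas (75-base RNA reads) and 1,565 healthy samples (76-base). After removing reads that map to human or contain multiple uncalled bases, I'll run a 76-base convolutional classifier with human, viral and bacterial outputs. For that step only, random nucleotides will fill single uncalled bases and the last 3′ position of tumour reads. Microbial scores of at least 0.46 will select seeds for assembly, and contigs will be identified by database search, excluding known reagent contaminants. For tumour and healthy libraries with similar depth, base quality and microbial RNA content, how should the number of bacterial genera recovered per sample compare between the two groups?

I'll start with what the pipeline does differently to the two groups. With similar base quality, filling uncalled bases should affect both about equally. Terminal padding won't cancel that way, because every tumour read gets it and no healthy read does. How much could it matter? It gives a wrong base three times in four at one position out of 76, much like a terminal sequencing error. A convolutional classifier draws on motifs across the read, and only the windows touching that end change. I'd expect some scores near 0.46 to cross in either direction. To lose a genus, though, essentially all its useful seeds would have to fall below threshold, so a large deficit would require extraordinary dependence on that last position.

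Could the random base do more damage in assembly? It could if it remained on the read and broke the overlaps used to extend contigs. But it is used only for classification, so neither assembly nor the database search sees it. A human read wrongly promoted to a seed should likewise fail to yield a bacterial identification.

That leaves the real length difference. Tumour reads provide about 1.3% less sequence and slightly less overlap. This could cost an occasional genus at the detection limit, but I'd roughly expect an effect of a few percent at most.

For libraries matched as you describe, I expect similar numbers of bacterial genera per sample in both groups, with at most a slight tumour deficit. The larger healthy cohort will accumulate more genera overall, but that doesn't raise its per-sample count. A large per-sample gap would point to community composition or sample handling, and is unlikely to come from the padding.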